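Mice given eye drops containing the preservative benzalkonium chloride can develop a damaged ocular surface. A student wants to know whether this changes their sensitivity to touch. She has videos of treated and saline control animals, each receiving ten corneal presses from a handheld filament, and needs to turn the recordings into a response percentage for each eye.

Each press contains two mechanical events, loading and unloading, and either may be followed by a blink. Mark contact and departure, then note whether a closure begins between them and whether a new one begins just afterward. Half a second is a provisional release window to refine on blinded footage.

Among N valid presses, let P have only a pressure blink, R only a release blink, and B both. The response to pressure is therefore S = 100(P + B)/N. The release-only score is L = 100R/N. Counting any blink gives C = 100(P + B + R)/N = S + L.

It follows that the difference between groups is ΔC = ΔS + ΔL. Whenever L rises by more than S falls, the any-blink count increases although the eye responds less to pressure. Hence S must be the primary score, with L and C reported beside it.

This reversal can occur in tear-deficient rats, but the evidence is narrow and may not extend to mice. The student should compare the signs of ΔS and ΔC, and check background blinking in unstimulated windows of equal length.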